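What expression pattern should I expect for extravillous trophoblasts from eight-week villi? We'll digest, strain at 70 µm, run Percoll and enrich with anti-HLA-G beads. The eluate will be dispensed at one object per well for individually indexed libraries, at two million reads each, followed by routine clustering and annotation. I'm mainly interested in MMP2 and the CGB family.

Shallow sequencing is the usual fear, but two million reads is ample for abundant transcripts like these. More interesting is your reliance on one marker, since other populations sharing it can lend their properties to the target. Anti-CD4, aimed at helper T cells, can also slow a mouse myeloma, probably because the tumor displays CD4.

Your beads can indeed bring along weakly HLA-G-positive syncytiotrophoblast fragments, which need removing by size before bulk lysis because they inflate hormone transcripts. But that error depends on pooling their RNA with that of your cells. You give each object its own library, so fragments can fall into their own cluster.

Go ahead with your planned dispensing and analysis. Expect extravillous clusters high in HLA-G and MMP2, with CGB expression far below that of any syncytial cluster.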